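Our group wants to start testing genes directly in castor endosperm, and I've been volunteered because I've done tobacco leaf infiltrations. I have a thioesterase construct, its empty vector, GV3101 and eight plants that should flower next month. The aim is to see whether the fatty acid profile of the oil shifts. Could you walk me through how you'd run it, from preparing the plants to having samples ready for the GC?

I'd inject seeds on the plant about 40 days after pollination, when oil synthesis is fastest, and compare constructs within each raceme. Seeds injected at 30 days or earlier nearly all abort before harvest, while older ones have little oil left to make. Check first that your promoter works in endosperm.

1. Keep plants at 25 to 28 °C and evenly watered. Hand-pollinate and date the flowers.
2. Timing can vary, so open spare capsules to confirm the endosperm is well formed but not drying. Practise with dye, then pilot GUS-intron or DsRed at 35, 40 and 45 days, following survival to harvest.
3. Resuspend cultures at OD600 0.2 in MS medium with 30 g/L sucrose and 100 µM acetosyringone. Rest for two hours.
4. Slowly inject up to about 300 µL into the endosperm with a 0.33 mm needle, making a second hole to release pressure. Expect to lose half or more, so allow at least 25 capsules per construct across your plants for ten survivors, plus untouched controls.
5. Harvest a few extras at five days for RT-qPCR and the rest at 20 days for oil. Dissect out and freeze the endosperm, keeping seeds separate.
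6. Heat 10 to 20 mg, freeze-dried, with a 17:0 standard in methanol containing 2.5% sulfuric acid at 80 °C for 90 minutes. Add saline, extract with hexane and silylate so ricinoleate runs cleanly. For oil specifically, isolate triacylglycerols by TLC first.

Treat plants as your replicates. Oil made before injection will dilute the shift. If expression is patchy too, co-inject DsRed and analyse the fluorescent tissue.

The endosperm contains ricin and allergens, so agree handling and disposal with your safety officer beforehand.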